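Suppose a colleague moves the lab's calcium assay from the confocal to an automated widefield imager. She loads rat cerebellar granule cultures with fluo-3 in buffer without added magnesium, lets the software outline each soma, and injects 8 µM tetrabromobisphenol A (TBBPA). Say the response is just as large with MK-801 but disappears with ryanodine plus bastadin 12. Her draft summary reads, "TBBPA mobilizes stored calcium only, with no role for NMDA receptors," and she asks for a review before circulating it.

The summary needs changing. Her images show that the somatic rise depends on ryanodine receptors. In these cells and this buffer, however, TBBPA at this concentration also drives NMDA receptor-dependent influx, which can roughly double calcium uptake and carries on when store release is blocked. The new instrument still reads only cell bodies, where that influx escapes notice. She should complete the work as follows.

1. Lay out several concentrations, such as 7.5, 8, 10 and 25 µM. At the highest, somatic imaging does reveal NMDA receptor involvement.
2. Give five-minute pretreatments of no blocker, 0.5 µM MK-801, 200 µM ryanodine with 2.5 µM bastadin 12, or all three drugs. Confirm that MK-801 blocks the response to 100 µM glutamate.
3. Express fluorescence as a percentage of baseline at one and five minutes, as inhibition may be clear only at the later reading.
4. Wherever MK-801 has no effect, measure radiocalcium uptake in sister wells of four million cells, using the same pretreatments. Add 1 µCi ⁴⁵CaCl₂ with TBBPA or vehicle. Ten minutes later, wash with ice-cold calcium-free medium containing 2 mM EGTA, dissolve the cells in 0.5 M NaOH, and count by scintillation.
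5. From each TBBPA count, subtract the count for the same pretreatment without TBBPA. MK-801 by itself cuts basal uptake by about half, while the store blockers raise it by roughly 70% in an MK-801-sensitive way. One shared vehicle control would therefore distort the comparison.

She should then judge each concentration separately. A smaller somatic rise with MK-801 shows receptor involvement, a fall in evoked uptake alone shows influx that the imager missed, and no reduction in either means no detectable contribution. Until she has the counts, her summary should read, "The somatic rise requires ryanodine receptors, and influx remains to be measured."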